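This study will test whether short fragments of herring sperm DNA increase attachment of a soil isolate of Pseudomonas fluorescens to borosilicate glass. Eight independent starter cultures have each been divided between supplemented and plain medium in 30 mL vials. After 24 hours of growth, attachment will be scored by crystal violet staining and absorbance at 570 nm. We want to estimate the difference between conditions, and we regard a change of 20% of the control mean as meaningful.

Each reading arises in two stages: the attached layer binds dye, and a solvent releases some of it. DNA may affect both stages. A layer that binds more but releases a smaller proportion into ethanol can reproducibly give the same reading as its control. We will therefore extract every vial with acetic acid after ethanol and use total recovered dye as the primary outcome.

Vials will receive three water washes, two minutes in 0.05% crystal violet, and three further washes. They will be shaken gently for one hour with 5 mL of ethanol, wetting the entire ring, and the extract will be read at 570 nm.

The drained vials will be kept and examined against a white card. Regardless of color or group, each will then receive 5 mL of 10% (v/v) acetic acid for one hour. This extract will be read at 570 nm against acetic acid. Any remaining stain will trigger further acid rounds in both groups until readings approach the blank.

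Uninoculated vials with and without DNA will undergo the whole procedure as blanks. Each solvent will have its own standard curve, giving

dye mass = blank-corrected absorbance × dilution factor × volume / slope.

A vial's total will be the sum of its masses, and its ethanol recovery will be the ethanol mass divided by that total.

We will report both fractions, recovery and totals, with 95% confidence intervals for differences paired by starter culture. A ratio between acid fractions describes leftover dye only. Staining will be declared unchanged only if the interval for totals lies within the 20% margin in both directions. Ethanol alone will be considered adequate if recovery is nearly complete or equal between conditions.

The acid fraction may leave the conclusion as it was. Either way, crystal violet also stains DNA and other matrix material, so statements about cell numbers will require independent counts.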